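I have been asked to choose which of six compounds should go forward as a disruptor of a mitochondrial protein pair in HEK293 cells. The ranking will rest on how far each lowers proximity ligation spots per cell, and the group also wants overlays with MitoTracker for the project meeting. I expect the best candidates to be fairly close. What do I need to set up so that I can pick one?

I should rank the compounds on dye-free coverslips and stain a parallel set for the overlays. MitoTracker-loaded human cells show fewer spots in bench experience, by an unknown amount, and I cannot assume an equal loss under every compound. Separating the sets is a precaution, with no proven improvement in counts.

I will project whole-cell stacks, threshold them all against the negative controls, and divide spots by nuclei. Overlays will use single planes. Since fewer mitochondria can mean fewer spots, I will also measure immunostained mitochondrial area and, if it differs, compare spots per unit area before choosing.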